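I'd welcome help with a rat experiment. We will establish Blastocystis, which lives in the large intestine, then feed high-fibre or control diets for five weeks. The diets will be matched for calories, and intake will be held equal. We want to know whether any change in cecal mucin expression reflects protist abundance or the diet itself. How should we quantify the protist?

Many would worry about unequal eating, but your feeding scheme handles that. The harder issue is that inhabitants of an organ can be counted either where they live or after they leave. Those counts may part company, probably because the mucus-associated fraction is underrepresented on the way out. Should fibre thin the resident Blastocystis without changing stool copies, you would wrongly attribute the whole mucin change to diet.

I can't say that Blastocystis behaves this way. Mouse Tritrichomonas can: a competitor lowers its cecal load while sparing fecal copies, and the cecal load is what correlates with ileal tuft transcripts. Even succinate, its signal to the host, can stay high in the cecum and mislead. So count your organism directly. Collect cecal contents, a mucosal scraping and stool from each rat, run qPCR on weighed samples, and plot mucin expression against each. Claim a separate dietary effect only if it persists at comparable resident loads.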